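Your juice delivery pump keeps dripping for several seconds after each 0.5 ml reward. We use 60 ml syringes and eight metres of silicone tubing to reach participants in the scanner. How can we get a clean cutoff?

Most likely the silicone and syringe plunger deform under pressure, then squeeze juice out after the motor stops. Try these in order.

1. Purge all bubbles, since trapped air also stores pressure.
2. Replace the long run with food-grade PTFE or polyethylene tubing of about 2 to 3 mm bore, keeping silicone only at the mouthpiece.
3. Use firmly clamped 20 ml syringes if your session volume allows, and deliver over 1 to 2 seconds to reduce pressure.

To locate the problem, clamp at the syringe as the pump stops. Continued dripping implicates the tubing, while a clean stop points to the syringe or siphoning, so keep the pump at mouth height.

If dripping persists, fit a metal-free check valve near the mouthpiece. Afterwards, recalibrate by weighing 20 deliveries.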